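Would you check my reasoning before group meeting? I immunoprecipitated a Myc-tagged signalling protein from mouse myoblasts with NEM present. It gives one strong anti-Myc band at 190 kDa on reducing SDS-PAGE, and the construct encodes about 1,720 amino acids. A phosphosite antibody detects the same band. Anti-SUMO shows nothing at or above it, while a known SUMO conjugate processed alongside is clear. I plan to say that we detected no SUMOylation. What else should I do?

Your reading is sound. A high band that reacts with some antibodies but not anti-SUMO deserves suspicion when it is an SDS-resistant oligomer. Those assemblies can bury selected epitopes, and they call for extended incubation in reducing 2× SDS loading buffer so that the freed subunits can be probed.

Your construct's length settles that question. At roughly 110 Da per residue, 1,720 residues come to about 189 kDa. The band is therefore already a monomer, and a dissociation time course would have nothing to release.

Keep your present sample preparation and repeat the experiment with an independent culture, retaining NEM and the positive control. Include the region around 205–210 kDa and above in your figure, because that is where conjugates would run. Show the Myc blot next to it to document recovery and transfer of the protein.

At the meeting, say that SUMOylation was not detected in these myoblasts under the conditions tested. That wording leaves the usual room for a modified population too small for the blot to see.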